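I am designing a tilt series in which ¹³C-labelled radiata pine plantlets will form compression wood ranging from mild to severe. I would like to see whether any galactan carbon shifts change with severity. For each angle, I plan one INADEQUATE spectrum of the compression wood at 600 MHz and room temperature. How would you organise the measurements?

Add opposite wood at every angle. In the severe wood, INADEQUATE shows only about two carbons per galactose residue, too few for your comparison.

For those stems, run identical cross-polarisation (CP) proton-driven spin diffusion experiments on both tissues. Use 30 ms mixing, 12 kHz spinning, 1 ms ramped contact, 2 s recycling and about 7 ms of indirect acquisition. Apply 50 Hz exponential broadening (direct dimension) and a squared sine bell (indirect).

Subtract scaled opposite-wood slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. Scale first on cellulose at 89 ppm, then vary the factor, accepting only complete, stationary patterns.

Mild wood may behave differently, so first compare 1D CP and 2 s direct-polarisation (DP) spectra of both tissues from one stem. Extra sharp DP lines near 78.5 and 74.5 ppm in compression wood would not prove galactan, but would put DP INADEQUATE first. Otherwise, subtraction remains your best prospect.

Difference heights do not measure content, so compare only peak positions across the series.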